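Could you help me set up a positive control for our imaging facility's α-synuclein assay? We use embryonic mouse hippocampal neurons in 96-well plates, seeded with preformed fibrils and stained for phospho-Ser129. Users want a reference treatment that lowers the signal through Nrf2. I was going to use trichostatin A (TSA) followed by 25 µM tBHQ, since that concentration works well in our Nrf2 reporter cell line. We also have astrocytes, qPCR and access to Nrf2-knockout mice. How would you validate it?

Put most of your effort into selecting the activator, because a reporter line cannot tell you what neurons tolerate. In cortical neurons, tBHQ triggers the stress gene Jun and some death from around 10 µM. After TSA it can induce Nrf2 targets and still fail to reduce α-synuclein, so your positive control could read as negative. Oxidative stress working against Nrf2 is a plausible but unconfirmed reason.

First, dose separate astrocyte and astrocyte-free hippocampal cultures for 8 hours. Use CDDO-TFEA at 5, 50 and 250 nM, tBHQ at 1, 10 and 50 µM, and vehicle.

Second, run Srxn1 qPCR on the astrocytes. They provide your activation scale, since neurons that repress Nrf2 stay unresponsive. Run Jun qPCR on the neurons, and assess viability in duplicate wells after 24–48 hours.

Third, compare the compounds where their Srxn1 responses are equal. Accept only a dose that clearly activates Nrf2 while keeping Jun and viability at vehicle levels. Expect 250 nM CDDO-TFEA to give about the activation of 50 µM tBHQ without the damage. That expectation comes from short treatments of cortical cultures, and CDDO-TFEA is itself electrophilic, so let your hippocampal plates decide.

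Fourth, treat seeded wells with 1 µM TSA for 8 hours and the accepted activator for 24 hours. Look for increased Nrf2 mRNA after TSA, and for Hmox1 and Nqo1 induction after both drugs. If your cells behave like cortical neurons, aggregate staining should roughly halve.

Fifth, establish specificity. Each drug should be ineffective alone, and the combination should do nothing in your knockout neurons. Triton-insoluble α-synuclein should decline along with phospho-Ser129, leaving the soluble monomer and synaptic pool intact.

If the signal holds steady and Jun climbs, return to activator selection. You could also build a drug-free reference using dCas9-VP64, MS2-p65 and three MS2-tagged guides against the Nrf2 promoter. Allow about four days and validate it in knockouts too. Whichever you adopt, tell users that the assay reports protein burden and cannot establish faster degradation.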